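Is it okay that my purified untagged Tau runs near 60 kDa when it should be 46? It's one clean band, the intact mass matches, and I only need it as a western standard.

Yes, that is normal for Tau, and your protein is fine to use as a western standard. The longest brain isoform, 2N4R, has a mass of about 46 kDa but routinely runs at roughly 60 to 70 kDa. Tau is disordered, highly charged and low in hydrophobic residues, so it binds SDS differently from typical marker proteins and migrates slowly. With one clean band and a matching intact mass, you need no further characterization.

A few habits will make it a reliable standard:

1. Start with a dilution series of about 0.5 to 20 ng per lane, then choose amounts within your antibody's linear range. A load that is visible by Coomassie will usually saturate a western.
2. Measure the stock by BCA, or by A280 using Tau's own calculated extinction coefficient. It has no tryptophan, so assuming that one absorbance unit equals 1 mg/mL will underestimate the concentration about sixfold.
3. Store single-use aliquots at −80 °C in low-binding tubes, and make dilutions in sample buffer to limit losses on plastic. Include fresh reducing agent, since Tau can form disulfide-linked dimers.
4. Check that your antibody recognizes this species and isoform. If the protein came from E. coli, it is unphosphorylated, so it will work with total Tau antibodies but not with phospho-specific ones such as AT8 or PHF-1.

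The standard may not line up exactly with Tau in your samples. Adult human brain has six isoforms running at roughly 45 to 70 kDa, and phosphorylation slows them further. If you want to identify isoforms by position, treat some lysate with lambda phosphatase first and run it alongside.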